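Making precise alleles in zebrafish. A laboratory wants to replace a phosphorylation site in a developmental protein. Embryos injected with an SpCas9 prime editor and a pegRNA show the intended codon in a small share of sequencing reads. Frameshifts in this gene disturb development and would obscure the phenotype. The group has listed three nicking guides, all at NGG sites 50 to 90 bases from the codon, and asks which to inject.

None of the listed guides overlaps the changed codon. All can therefore nick unedited DNA while the pegRNA nicks the other strand, inviting indels. A guide that requires the new codon, called PE3b, largely waits until editing has occurred. To find one, inspect the edited sequence on the strand opposite the pegRNA's, allowing NAG alongside NGG, because weak recognition by standard SpCas9 can be enough. Favor changes within ten bases of the PAM, and inject these candidates before the original three. NAG guides remain little tested, so confirm increased editing and low indels against pegRNA-only embryos.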